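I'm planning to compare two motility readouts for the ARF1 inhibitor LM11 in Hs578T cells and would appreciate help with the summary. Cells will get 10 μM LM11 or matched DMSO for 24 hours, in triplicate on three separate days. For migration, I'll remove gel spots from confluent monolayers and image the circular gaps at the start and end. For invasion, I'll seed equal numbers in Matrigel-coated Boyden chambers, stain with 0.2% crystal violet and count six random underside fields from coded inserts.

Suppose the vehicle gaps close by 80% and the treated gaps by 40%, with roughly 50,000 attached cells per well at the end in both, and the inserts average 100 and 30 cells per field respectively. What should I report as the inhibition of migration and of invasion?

The first thing I would check is whether LM11 simply leaves you with fewer cells, since death or growth arrest would slow gap closure and lower the insert counts without any direct effect on motility. To explain a halving of closure and a 70% fall in invading cells, that loss would have to be substantial. You end with roughly 50,000 attached cells per well in both groups, which argues strongly against it at this dose and duration. The inserts are a different surface with a lower cell density, but killing on that scale confined to the inserts is unlikely when the same exposure leaves the monolayer count unchanged.

The other risk is reading too much into the difference between the two assays. Cells must move to cross a Matrigel-coated membrane, so a migration defect will lower the invasion count by itself. The readouts also have different scales, one being the area covered by a sheet and the other the number of cells passing through pores. This leaves both percentages valid, but a larger figure for invasion would not establish an additional effect on matrix degradation. That claim would need uncoated inserts run alongside. Your vehicle gaps are still 20% open at the end, so complete closure has not capped the migration comparison.

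Report 50% inhibition of migration, measured as gap closure, from 1 − 40/80, and 70% inhibition of invasion, from 1 − 30/100. Calculate each against the same day's DMSO control and give the mean and spread across the three days. Your summary could read: "LM11 (10 μM, 24 hours) reduced Hs578T gap closure by 50% and Matrigel invasion by 70% relative to DMSO, with no apparent change in attached cell number."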